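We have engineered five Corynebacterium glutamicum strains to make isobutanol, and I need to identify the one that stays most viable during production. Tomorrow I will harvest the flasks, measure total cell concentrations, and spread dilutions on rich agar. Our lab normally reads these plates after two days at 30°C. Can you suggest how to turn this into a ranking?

Cells injured by their own product can take days longer than healthy ones to form colonies, and even close relatives differ in that lag. Your day-two ranking could therefore put the hardiest strain last.

Mark the colonies then, but keep the plates from drying and tally new arrivals daily until all five strains have been unchanged for two days. Rank by final CFU per total cell, and record recovery time on its own. Reserve at least five days, although that estimate is borrowed from sparse E. coli evidence and your plates may need longer.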